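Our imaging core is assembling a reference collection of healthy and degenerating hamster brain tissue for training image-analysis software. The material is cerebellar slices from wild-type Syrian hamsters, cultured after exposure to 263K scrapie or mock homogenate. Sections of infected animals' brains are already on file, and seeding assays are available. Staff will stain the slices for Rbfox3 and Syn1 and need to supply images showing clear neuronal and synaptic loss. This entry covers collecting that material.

1. Date cerebellar neuron loss in the archived brains, matching genotype and strain. Wild-type slices may take as long as the animal or longer, so a customary few weeks of culture could yield only intact tissue.
2. Pilot infected and mock slices, sampling every 28 days until well past that date. Hamster timing must be measured, because mouse dates do not transfer.
3. Keep culturing after seeding activity plateaus, since abundant prions do not establish damage. For scale, CD1 mouse slices with RML plateau around week 11 but are best compared on days 140–168. Even that estimate is thinly supported.
4. Provide medium and backup cultures for many months. Good mouse slices can survive 24 weeks, but verify survival for hamster tissue.
5. Measure each marker's stained area in three granule layer fields per slice and average them. Label a harvest as degenerating only when it falls below age-matched mocks, because ageing in culture can also change staining.
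6. Collect most images at those confirmed ages, so that the software learns real loss.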